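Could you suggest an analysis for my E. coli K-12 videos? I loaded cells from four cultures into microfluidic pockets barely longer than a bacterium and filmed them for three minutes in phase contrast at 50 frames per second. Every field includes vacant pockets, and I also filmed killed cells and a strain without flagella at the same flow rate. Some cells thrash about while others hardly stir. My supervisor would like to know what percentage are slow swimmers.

Find out first whether the quiet cells stay quiet. In pockets this tight, one bacterium can alternate between vigorous motion and long lulls, perhaps because the walls interfere with flagellar bundling. If you fit two Gaussians to whole-video scores, good swimmers filmed mostly during a lull will count as slow. All four cultures could agree on the same inflated percentage.

1. Extract each pocket's mean intensity in every frame. Slide a 5-second window along the trace and calculate M(t) = SD(window)/SD(vacant pocket), where SD is the standard deviation.

2. Process both controls identically. Keep experimental cells that resemble them, since filtering at the nonmotile level could cost you about half of the low group.

3. Pool the windows, giving every cell equal weight. If there are two peaks, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, present the continuous distribution.

4. Plot M(t) cell by cell. This is the decisive check, because a cell that visits both levels shows that the peaks at least partly reflect temporary states.

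5. Record each cell's slow-spell durations and q, its fraction of windows below threshold. Try q above 0.9 for persistently slow, below 0.1 for persistently fast, and anything between for switching. These cutoffs are untested, so vary them and the window length.

6. Give your supervisor all three fractions, specifying three minutes of observation. The requested percentage is persistently slow cells out of all cells. Say how many of those look like the nonmotile control, and list mean q separately as time spent slow. Resample cultures and cells for intervals, because overlapping windows are dependent.

7. The size of the inflation is poorly known, so compare your answer with the whole-video fit. Then reanalyze shortened clips. If the persistently slow fraction is still dropping at three minutes, call it an upper bound and film longer.

These numbers describe motion in your pockets. Swimming speeds would require tracking unconfined cells.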